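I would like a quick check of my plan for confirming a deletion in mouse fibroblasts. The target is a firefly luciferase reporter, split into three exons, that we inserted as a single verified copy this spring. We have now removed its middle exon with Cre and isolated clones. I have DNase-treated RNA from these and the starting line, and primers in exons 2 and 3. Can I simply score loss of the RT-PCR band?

Yes, you can. A true knockout can keep its band when the genome holds a transcribed retrocopy, a reinserted version of the spliced mRNA carrying both primer sites. That concerns native genes, but your target is a newly introduced, single-copy insect gene with no inherited copies in mice.

Run the clones beside the starting line, with no-RT, water and reference gene controls, and expect blank knockout lanes. Treat a persistent band as possible contamination, a mixed clone or failed deletion. Use primers in exons 1 and 3 to check for shortened transcripts.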